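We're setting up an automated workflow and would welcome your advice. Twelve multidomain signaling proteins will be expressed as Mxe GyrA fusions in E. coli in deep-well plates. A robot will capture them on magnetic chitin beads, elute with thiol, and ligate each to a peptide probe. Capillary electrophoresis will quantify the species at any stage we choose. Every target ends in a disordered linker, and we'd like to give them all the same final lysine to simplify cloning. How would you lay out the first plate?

Use that plate to compare junctions before standardizing. Lysine looks safe in cleavage tables, but in flexible linkers it often loses roughly half the fusion before lysis, as do arginine and glutamine. Measuring only percentage release from the beads would hide that loss. Glycine, which the tables discourage, gives good amounts of fragment.

The pattern is established in a single multidomain protein, and reports from other labs are mixed, so verify it for each target. Assign wells to several linker endpoints, each with its native residue and, where tolerated, glycine. Local sequence may be the real influence, so a universal glycine is no guaranteed fix either.

Express for 6 hours at 25 °C. Capture without thiols, and measure intact fusion against free intein before elution. Cleave for over 12 hours at room temperature using 200 mM MESNA in 500 mM HEPES, pH 7.4, and check what remains bound. Equalize concentrations, ligate, and run your functional assays. For each target, adopt the junction with the most functional conjugate per culture volume.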